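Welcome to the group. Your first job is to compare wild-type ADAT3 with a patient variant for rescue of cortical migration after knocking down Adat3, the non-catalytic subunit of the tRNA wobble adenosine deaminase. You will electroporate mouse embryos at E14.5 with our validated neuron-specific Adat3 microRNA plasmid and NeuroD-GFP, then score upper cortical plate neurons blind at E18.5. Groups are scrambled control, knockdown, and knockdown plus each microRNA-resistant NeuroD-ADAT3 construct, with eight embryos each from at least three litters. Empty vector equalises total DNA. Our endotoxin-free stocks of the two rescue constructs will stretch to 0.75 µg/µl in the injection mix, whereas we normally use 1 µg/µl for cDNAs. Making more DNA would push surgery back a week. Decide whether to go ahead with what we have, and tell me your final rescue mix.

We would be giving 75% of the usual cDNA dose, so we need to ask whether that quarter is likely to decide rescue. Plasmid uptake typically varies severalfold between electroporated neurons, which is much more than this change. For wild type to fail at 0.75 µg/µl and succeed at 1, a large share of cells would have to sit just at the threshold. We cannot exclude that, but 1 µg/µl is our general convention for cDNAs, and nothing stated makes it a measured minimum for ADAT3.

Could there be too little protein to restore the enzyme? The enzyme has two subunits, and we are supplying only the one that does no catalysis. However much ADAT3 we make, it is useful only once assembled with ADAT2. We might expect the untargeted endogenous ADAT2 to suffice, but that assumes it remains available to the added protein, which we have not tested. Nothing in our plan would predict the result. The few experimental data on this rescue suggest that even wild-type ADAT3 fails on its own and restores migration when ADAT2 is co-expressed. Why it fails in neurons is not settled.

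Our two rescue groups could therefore both look like knockdown, telling us nothing about the patient's variant. That is worth a delay if we have no ADAT2 plasmid ready, whereas the missing quarter of the ADAT3 dose is not.

Our final rescue mix is the microRNA plasmid and NeuroD-GFP at their usual concentrations, wild-type or variant resistant NeuroD-ADAT3 at 0.75 µg/µl, and NeuroD-ADAT2 starting at our conventional 1 µg/µl. The scrambled and knockdown mixes get 1.75 µg/µl of empty vector in place of the two cDNAs. We include a few knockdown embryos with wild-type ADAT3 alone to confirm the dependence, and judge the variant only against successful rescue by the wild-type pair.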